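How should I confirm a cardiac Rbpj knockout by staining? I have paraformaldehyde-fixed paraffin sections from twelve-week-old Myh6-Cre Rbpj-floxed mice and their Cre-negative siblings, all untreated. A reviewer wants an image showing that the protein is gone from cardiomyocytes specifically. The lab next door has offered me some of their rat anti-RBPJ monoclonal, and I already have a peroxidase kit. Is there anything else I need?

Ask which clone that is. T6709 follows Notch activation and barely stains unstressed adult heart even though RBPJ is present, so your controls could look like knockouts. Use a total-RBPJ antibody such as Cell Signaling's rabbit D10A4, starting at 1:300 after pH 9 heat retrieval. Control myocyte nuclei should stain, while knockout myocytes should lose signal and their non-myocyte neighbors keep it. Experience with these clones varies among labs, so first compare them on adjacent control sections, with injured heart to show that T6709 is working.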